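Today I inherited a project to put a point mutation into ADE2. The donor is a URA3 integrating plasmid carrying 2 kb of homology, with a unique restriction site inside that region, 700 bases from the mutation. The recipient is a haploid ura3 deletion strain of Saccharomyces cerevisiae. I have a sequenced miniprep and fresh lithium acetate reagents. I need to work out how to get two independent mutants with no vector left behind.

Most people would linearize the plasmid and transform, and that is what I will do. I would hesitate if I were electroporating human fibrosarcoma cells with an intact target locus, where pre-cut donor can give fewer integrants than a circle cleaved inside the cell. But my recipient is budding yeast, in which ends made in the tube strongly stimulate integration at the matching locus. Supplying a nuclease would only add work.

I will digest about 1 microgram, confirm cutting on a gel, and transform using lithium acetate, PEG and carrier DNA. Selection will be on medium lacking uracil, alongside a control without plasmid.

After streaking out several transformants, I will check both junctions by PCR and confirm that the mutation is present. Integration duplicates the homology, so I will grow independent positives without selection and plate them on 5-FOA to recover cells that have lost the vector. Excision can leave either allele, so I will sequence the survivors and keep two mutants from different transformants.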